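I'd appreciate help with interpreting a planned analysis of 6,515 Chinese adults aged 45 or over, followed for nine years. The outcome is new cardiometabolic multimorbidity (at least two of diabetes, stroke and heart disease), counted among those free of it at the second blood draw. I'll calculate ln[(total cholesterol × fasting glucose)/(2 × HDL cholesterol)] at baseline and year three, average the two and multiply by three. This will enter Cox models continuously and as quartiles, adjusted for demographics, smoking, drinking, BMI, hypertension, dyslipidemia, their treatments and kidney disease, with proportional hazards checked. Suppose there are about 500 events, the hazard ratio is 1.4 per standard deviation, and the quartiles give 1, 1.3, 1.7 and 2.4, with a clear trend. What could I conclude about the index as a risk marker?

Your index starts in a blood tube, where cells keep consuming glucose until they are separated, and an incomplete fast can push the value the other way. Cholesterol and HDL are comparatively stable. To manufacture your gradient, handling errors would have to be large and track disease diagnosed years later. They are much more likely to add noise and weaken it, and averaging two draws reduces that noise. Multiplying by three only rescales the index, changing neither the quartiles nor the hazard ratio per standard deviation.

A few extreme index or BMI values could pull on the continuous fit. However, the logarithm compresses the index's tail, and quartiles give an extreme value no more weight than any other in its group. With about 500 events, a handful of people could hardly produce a steady rise through 1.3, 1.7 and 2.4. The estimates also agree: the outer quartile means of a roughly normal variable lie about 2.5 standard deviations apart, which at 1.4 per standard deviation predicts a ratio near 2.3.

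Glucose also does a second job here, since it helps define diabetes. People who already have diabetes alone will tend to score highly and need only one more diagnosis. This probably contributes a real share of the association. They are still truly at higher risk, so it limits claims of novelty or causation without invalidating the marker.

You could conclude that a higher index, averaged over three years, marks a graded increase in subsequent cardiometabolic multimorbidity in this population, after your listed adjustments. The hazard is about 40% higher per standard deviation and 2.4 times as high in the top quartile as in the bottom, with follow-up counted from the second draw. To claim that it adds information beyond glucose or existing diabetes, you would need to compare it with models containing those.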